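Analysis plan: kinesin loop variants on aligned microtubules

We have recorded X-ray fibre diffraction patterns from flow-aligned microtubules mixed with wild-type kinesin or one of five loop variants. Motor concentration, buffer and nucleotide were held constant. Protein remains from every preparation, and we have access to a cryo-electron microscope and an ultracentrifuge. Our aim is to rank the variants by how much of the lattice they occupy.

We will not rank by the 80 Å reflection, because it reports order as well as occupancy. Its intensity follows roughly f² × exp(−4π²σ²/80²), for occupancy f and root-mean-square axial displacement σ in ångströms. A saturating variant that wobbles by 15 Å would appear half bound.

Coverage will come from cryo-EM of each mixture alongside bare and saturated wild-type microtubules. We will sum aligned segments regardless of apparent decoration, matching defocus and protofilament number, then average along the axis and scale to the tubulin wall. Outer density, M, will be integrated broadly enough to capture smeared heads, giving C = (M − M_bare)/(M_saturated − M_bare). Scatter among saturated replicates will set the cutoff, with uncertainty bootstrapped over micrographs.

Variants with substantial density and a faint reflection will be reported as bound but disordered. These, and doubtful low scorers, will undergo co-sedimentation in matching buffer and nucleotide, with a microtubule-free control. That also checks C, which is unvalidated and may miss very mobile heads.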